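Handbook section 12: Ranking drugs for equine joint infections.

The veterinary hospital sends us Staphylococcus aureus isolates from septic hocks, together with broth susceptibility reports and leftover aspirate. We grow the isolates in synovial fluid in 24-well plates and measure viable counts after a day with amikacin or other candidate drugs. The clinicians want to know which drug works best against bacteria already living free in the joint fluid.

Schedule treatment by aggregate size, and rank drugs against both microscopic aggregates and visible clumps. Joints can harbour either, so one convenient dosing time could give an incomplete ranking.

1. Examine the entire aspirate before measuring SYTO 9-stained aggregates by confocal microscopy, because small aliquots can miss clumps. Our default microscopic target, 5–30 µm, rests on limited evidence.
2. Shake 10^5 CFU/ml at 37°C and 200 rpm, and image a trial time course for every isolate and fluid batch. Allow roughly 6 hours for microscopic aggregates and 9 for visible clumps, but check early, because other labs' experience is mixed.
3. Treat the first plate when most cells are in target-sized aggregates and none are visible by eye. Treat the second once clumps show. Judging readiness by drug survival would predetermine the outcome.
4. Deliver double-strength drug in an equal volume of synovial fluid, which avoids transferring the aggregates.
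5. Disperse spare wells at dosing, and treated wells after 24 hours, by sonication and proteinase K. Intact aggregates cause undercounting.
6. Report each size separately, since efficacy may differ.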